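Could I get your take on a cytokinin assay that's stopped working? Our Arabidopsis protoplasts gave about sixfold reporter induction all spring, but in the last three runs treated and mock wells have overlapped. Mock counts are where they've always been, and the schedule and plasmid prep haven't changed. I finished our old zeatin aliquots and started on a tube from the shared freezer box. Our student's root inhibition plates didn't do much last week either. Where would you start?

I'd start with the zeatin from the shared box. Unchanged mock counts suggest that the cells and transfection are fine, and if your student used the same tube, two independent assays are pointing at it. It could be degraded, more dilute than you think, or cis-zeatin, which is much less active in Arabidopsis. Check the label and ask what went into those plates.

Make a fresh 10 mM stock of trans-zeatin from powder in DMSO, making sure it dissolves fully. On one batch of transfected protoplasts, compare fresh and shared stocks at 10 nM, 100 nM and 1 µM, with a matched solvent control. Include 1 µM benzyladenine as an independent cytokinin.

If the fresh stock restores induction, freeze small aliquots at −20 °C, warn the other users and have the student repour the plates. If only benzyladenine works, suspect the zeatin powder too.

Should everything fail, remake the incubation buffer and try a new sowing of unstressed plants, checking whether the growth room has warmed up since spring. Cotransfecting a type-B ARR such as ARR1 or ARR2 will show whether the reporter can still be activated.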